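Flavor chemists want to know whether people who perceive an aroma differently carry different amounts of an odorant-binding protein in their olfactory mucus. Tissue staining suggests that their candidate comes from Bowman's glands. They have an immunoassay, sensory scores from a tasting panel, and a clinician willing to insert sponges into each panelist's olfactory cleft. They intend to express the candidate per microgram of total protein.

The telling detail is the denominator. Results expressed per microgram tolerate added saline but suffer from added protein.

Let olfactory mucus contribute target mass T and protein mass P, while other fluids contribute protein Q and negligible target. In volume V, the measurement is:

(T/V) / ((P + Q)/V) = T/(P + Q).

Volume drops out, whereas Q raises yield and lowers the answer. Careful sponge placement cannot guarantee a small Q, since respiratory lining surrounds the recessed olfactory patches. Letting a little saline settle there probably reduces Q's share. For the Bowman's gland marker LCN15, the advantage is about an order of magnitude.

Each panelist should therefore kneel face down, forehead to the floor, for one minute after receiving 1 mL of 37°C saline in one nostril. Catch the liquid once they stand, freeze it in liquid nitrogen, and hold it at −80°C.

The benefit is unproven for this candidate. First lavage one side and sponge the opposite cleft. Divide each target-to-protein ratio by that of respiratory mucus from a ten-minute nostril sponge, and adopt whichever collection scores higher.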